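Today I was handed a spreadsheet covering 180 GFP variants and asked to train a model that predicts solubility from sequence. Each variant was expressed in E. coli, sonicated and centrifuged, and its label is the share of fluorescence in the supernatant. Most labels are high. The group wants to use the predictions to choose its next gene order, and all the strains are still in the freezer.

My model could learn the wrong property. Aggregated GFP can stay bright, and sonication can disperse it into the supernatant, earning it a falsely high label. I need labels from unsonicated cells. I'll request extraction in the mild detergent B-PER (4 mL per gram, 15 minutes), followed by 10 minutes above 20,000 × g. Each label will be supernatant fluorescence divided by supernatant plus pellet fluorescence, background-subtracted at equal volumes. Support for this is anecdotal and differs between labs, so I'll first have several cultures, including soluble mEGFP, split and lysed both ways.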